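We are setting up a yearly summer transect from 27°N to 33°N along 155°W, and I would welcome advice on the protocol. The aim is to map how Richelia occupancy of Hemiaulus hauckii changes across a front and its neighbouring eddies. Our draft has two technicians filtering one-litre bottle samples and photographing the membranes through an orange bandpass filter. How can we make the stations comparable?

Make detection independent of colour first. Around 30°N, the Richelia inside this host can have only red fluorescence, which your bandpass would block. The membrane also obscures it among the chloroplasts, so almost fully colonised water could be mapped as symbiont-free. Whether different optics alone would solve that is unknown.

Have one technician count hosts by species on the bottle filters. Have the other take a gentle tow at every station and examine it alive on glass, numbering cells from many chains before pressing the coverslip to disperse their contents. With an emission filter that admits red, score trichomes by their terminal heterocysts, logging colour, heterocyst number and unreadable cells.

Occupancy is the share of readable hosts that are positive. Multiply it by heterocysts per positive host and by bottle hosts per litre to map heterocyst abundance. The net provides ratios only.

This behaviour is known from field observations in one region, and populations may differ. Compare filters, intact cells and crushed cells at your first station and in each new water mass. Where symbionts are orange and all three agree, filter counts suffice.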